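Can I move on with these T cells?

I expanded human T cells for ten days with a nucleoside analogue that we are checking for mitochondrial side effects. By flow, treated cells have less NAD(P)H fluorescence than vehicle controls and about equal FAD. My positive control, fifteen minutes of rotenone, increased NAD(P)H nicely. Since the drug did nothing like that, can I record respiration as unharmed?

Not yet, because fifteen minutes of inhibition may be a poor model for ten days of damage. In activated mouse B cells, a persistent failure to replicate mitochondrial DNA can leave NAD(P)H close to its resting value. FAD/(NAD(P)H+FAD) then goes up as respiration goes down, the opposite of your rotenone tube. Results vary among labs, and human T cells may behave differently, so test yours directly.

Prepare resting and activated cells under both drug and vehicle, and gate on matching subsets. Split each between media containing and lacking glucose for 45–60 minutes, since glycolytic compensation can alter the gap. At a steady temperature, record both medians and calculate the ratio.

The most informative step is to add oligomycin, titrating near 10 µM, and watch NAD(P)H until it levels off. A clear increase supports ongoing respiration. A high starting ratio with hardly any increase points toward damage. About 5 µM FCCP afterward should bring the vehicle signal back down. Measure oxygen consumption before you clear the compound.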